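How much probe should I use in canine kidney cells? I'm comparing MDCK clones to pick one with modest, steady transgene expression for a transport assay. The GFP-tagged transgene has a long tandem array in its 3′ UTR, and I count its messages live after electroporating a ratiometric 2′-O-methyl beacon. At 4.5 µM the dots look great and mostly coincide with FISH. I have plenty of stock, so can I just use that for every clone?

Start nearer 0.4-0.8 µM, and settle on the least probe that gives plateau detection without shifting expression. At 4.5 µM, this kind of beacon can drive up the very mRNA you are counting, along with its protein, so you might reject a suitable clone as too strong. Your FISH result wouldn't warn you, as FISH sees the added messages too.

Run a dilution series from about 5 down to 0.05 µM. Fix five hours after the pulse, do single-molecule FISH for the coding sequence, and call spots in each channel independently in 3D. Work out both matched/FISH and matched/beacon, and note where the first stops improving.

Then, in separate samples, compare each candidate dose with a buffer-only electroporation by RT-qPCR and GFP flow cytometry, both at your imaging time and at 24 hours. Drop any dose that raises either. Don't skip this part: the effect varies between lines, and too few have been characterized to predict MDCK.

Once you have your dose, image between half an hour and five hours after loading.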